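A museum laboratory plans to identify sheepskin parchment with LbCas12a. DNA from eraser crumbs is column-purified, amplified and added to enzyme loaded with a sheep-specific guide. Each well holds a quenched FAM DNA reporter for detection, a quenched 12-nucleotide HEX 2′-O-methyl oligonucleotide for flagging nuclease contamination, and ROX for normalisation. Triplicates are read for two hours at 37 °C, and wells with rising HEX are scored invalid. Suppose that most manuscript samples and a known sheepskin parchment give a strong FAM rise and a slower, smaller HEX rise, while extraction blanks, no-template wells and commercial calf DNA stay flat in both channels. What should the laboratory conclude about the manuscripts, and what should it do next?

The HEX rule assumes that only a contaminant can cut the modified oligonucleotide. Yet Cas12a becomes an indiscriminate single-strand nuclease once it recognises its target, and 2′-O-methyl groups may slow that cleavage without preventing it, although results on this differ between laboratories. Over two hours, abundant activated enzyme could produce exactly this strong FAM rise followed by a weaker HEX rise. The rule would then reject wells because they contain sheep DNA.

A nuclease from the parchment is the main alternative. Flat blanks and no-template wells argue against contaminated reagents, but neither they nor commercial calf DNA contain parchment material, so they cannot exclude it. However, such an enzyme would have to survive column purification and amplification, and act similarly in most manuscripts and the known sheepskin, which seems less likely. FAM can also bleed into the HEX channel, although that should give a scaled copy of the FAM curve, without slower kinetics. Falling ROX could inflate both normalised signals, but has no obvious reason to spare every negative control.

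The flat calf wells support discrimination from cattle, and the blanks make widespread amplicon carryover unlikely. The pattern therefore favours true sheep detection, with Cas12a itself generating the HEX signal, though the present controls do not prove it.

The FAM-positive manuscripts should be regarded as provisionally positive for sheep, with no further sampling of the objects. The laboratory should run clean synthetic sheep target with both reporters, and retest the existing amplified products with the guide omitted. A HEX rise with clean target, together with flat guide-free wells, would confirm the explanation and allow the identifications to stand, with guide-free wells replacing HEX as the contamination test. Any sample that still cleaves a reporter without the guide should remain unresolved.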